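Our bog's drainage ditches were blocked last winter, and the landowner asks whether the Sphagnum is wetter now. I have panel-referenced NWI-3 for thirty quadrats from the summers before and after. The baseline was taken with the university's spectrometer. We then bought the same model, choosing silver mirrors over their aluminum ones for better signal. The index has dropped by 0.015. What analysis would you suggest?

A quick before-and-after test could credit the ditch blocking with a change your mirrors produced. Optical differences can survive panel referencing at 970 nm.

Borrow the university's instrument again and read soaked through dry moss with both at once, keeping viewing geometry, panel and smoothing alike. Compute university minus yours per quadrat. If that difference stays constant across the index range, add its average to this summer's values. If it trends, use Deming regression. Validate on reserved quadrats, and claim wetter moss only if the remaining drop exceeds calibration and sampling uncertainty together.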